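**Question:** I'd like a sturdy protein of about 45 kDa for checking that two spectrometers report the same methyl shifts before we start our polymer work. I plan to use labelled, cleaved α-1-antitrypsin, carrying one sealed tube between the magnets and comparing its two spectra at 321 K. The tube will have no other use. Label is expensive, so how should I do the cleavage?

**Best answer:** Whenever small shift differences are to be interpreted, ask whether sample preparation could supply some of them. It can when the things compared differ in an unintended way. Antitrypsin cut by Glu-C at P5–P4 inserts a strand four residues too short, so against polymer it shows misleading differences of up to 0.3 ppm. That comparison needs chymotrypsin's P1–P1′ cut, despite the protein lost as complex.

Your test, however, puts the same tube on both sides. There is no second strand length, and whatever the cut does to a peak, it does equally in both magnets.

Go with Glu-C, which works catalytically and wastes little label. Check cleavage on a gel, clean up the product by anion exchange, exchange it into your NMR buffer and seal the tube.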